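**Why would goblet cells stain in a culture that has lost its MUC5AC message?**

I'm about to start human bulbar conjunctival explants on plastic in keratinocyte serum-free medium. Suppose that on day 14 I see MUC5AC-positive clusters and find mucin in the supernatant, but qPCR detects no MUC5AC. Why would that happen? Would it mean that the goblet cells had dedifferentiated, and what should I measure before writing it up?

That pattern is what these cultures do, but its cause is unresolved. The message falls around a thousandfold within roughly a week and is undetectable at two weeks. Full-size MUC5AC is by then nearly missing from lysates. Meanwhile, cells still stain, lectin-reactive mucin still reaches the medium, and a smaller MUC5AC form remains in the secreted material.

Dedifferentiation is one candidate: goblet cells may become cells that stain while making little MUC5AC. Alternatively, squamous cells may overgrow a few working goblet cells and dilute their contribution. Bulk RNA and protein would fall in either case, so you couldn't claim that every stained cell had stopped producing.

Fortunately, the measurements you need are the same under both explanations.

First, and most importantly, blot for the full-size protein. Keep fresh dispase-isolated cells from each donor, then harvest outgrowths on days 7 and 14. Put 12 µg of reduced lysate protein in each lane of a 3–8% Tris-acetate gel. Quantify the MUC5AC smear near 500 kDa per microgram and express it relative to the matching fresh sample. Smaller bands, MUC2 and MUC6 make poor substitutes because they don't consistently decline with their transcripts.

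Second, include those fresh cells in your RT-qPCR, and normalize to CYC1, ATP5B, RPL13A and TOP1.

Third, if secretion interests you, use a UEA-1 enzyme-linked lectin assay on lysates and supernatants separately at both times, correcting for total protein. Release can exceed storage while both are falling, and the signal proves neither MUC5AC identity nor fresh synthesis.

Finally, use your micrographs to show where positive cells lie and what they look like.

In the write-up, offer both mechanisms as possibilities and lead with the fraction of full-size protein remaining. If it is nearly nil, state that the culture did not maintain MUC5AC production.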